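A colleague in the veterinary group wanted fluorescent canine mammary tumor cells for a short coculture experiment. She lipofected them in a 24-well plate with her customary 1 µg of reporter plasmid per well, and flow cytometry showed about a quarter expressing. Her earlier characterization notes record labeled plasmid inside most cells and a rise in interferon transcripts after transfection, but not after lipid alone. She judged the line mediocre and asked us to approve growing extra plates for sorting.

Review: Before scaling up, try much less DNA. Good uptake with interferon induction suggests that surplus plasmid is provoking defenses that curb expression, and extra plates would simply repeat the problem.

Run triplicates at 1, 0.5, 0.25, 0.1 and 0.05 µg. Leave the lipid volume unchanged and omit carrier DNA, which could stimulate the same sensors. After one and two days, multiply viable count by positive fraction, then adopt the smallest dose that matches the best yield. This reasoning comes from human PC-3 cells, so the canine line needs its own test.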